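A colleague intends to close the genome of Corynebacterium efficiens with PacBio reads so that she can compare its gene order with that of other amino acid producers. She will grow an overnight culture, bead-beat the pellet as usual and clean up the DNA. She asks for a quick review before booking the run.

Beads risk fragmenting her DNA. Zymolyase with mixed detergents yields single-scaffold PacBio assemblies for *C. glutamicum* BRC-JBEI 1.1.2, although that bacterium lacks yeast glucan. For her species, it needs a pilot.

She should resuspend a 25 ml culture's pellet in 2 ml containing 30 units Zymolyase 100T, 2% each of SDS (w/v), Triton X-100 and Tween-80 (both v/v), 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A. After 30 minutes at 50°C and 3 hours at 37°C, she should phenol-chloroform extract, precipitate with isopropanol, and book once yield and length pass.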